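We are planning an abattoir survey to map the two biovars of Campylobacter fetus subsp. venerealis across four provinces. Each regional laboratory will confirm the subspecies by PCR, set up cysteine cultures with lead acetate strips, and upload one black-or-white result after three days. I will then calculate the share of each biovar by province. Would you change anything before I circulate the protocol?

Add a day-five result to the upload form. Stopping at three days would put roughly a fifth of your intermedius isolates in the venerealis column, and a larger sample would not remove that bias.

Have every laboratory continue its sealed microaerobic cultures at 37 °C, with an uninoculated control, and score blackening on either day as intermedius. This recovers most slow producers. Collect the remaining negatives centrally for L-cysteine transporter PCR (intermedius 714 bp, venerealis 310 bp). The extended reading is not widely validated, so also compare both readings with PCR on a subset from each site.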